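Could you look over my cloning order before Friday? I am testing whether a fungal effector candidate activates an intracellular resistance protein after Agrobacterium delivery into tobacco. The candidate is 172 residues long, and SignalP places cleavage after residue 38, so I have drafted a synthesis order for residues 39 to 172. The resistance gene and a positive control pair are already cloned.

Change the order to cover the native start through the stop, without introns. Residue 38 is suspiciously far in, and cutting there could erase a response that a slightly longer protein would give strongly. Other effectors fail with the signal peptide attached, so test several forms together. Alongside full length, amplify deletions of 20, 26, 32 and 38 residues. To delete k residues, put ATG before nucleotide 3k + 1. Using one vector, infiltrate each with and without the resistance gene, beside your control pair. Never drop the candidate because one form stays silent.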